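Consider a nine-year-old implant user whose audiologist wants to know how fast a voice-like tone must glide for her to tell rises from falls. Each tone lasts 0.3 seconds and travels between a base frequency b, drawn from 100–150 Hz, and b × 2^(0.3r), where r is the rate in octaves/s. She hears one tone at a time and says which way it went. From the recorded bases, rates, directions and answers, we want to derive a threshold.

The natural first model is P("up") = Φ(s·g(r) + c), where Φ is the normal distribution function, s is +1 for rises and −1 for falls, g is sensitivity and c is constant bias.

However, listeners also weigh pitch height. Mean log frequency is h = log₂b + 0.15r, so a simple extension is P("up") = Φ(s·g(r) + w·h + c). Roving b merely scatters this added bias, while increasing r raises it. Once w·h grows faster than g, steeper falls are called "up" more often. Check for this in her falling trials.

To cancel h, compare sounds that share it. Present a reference, then its copy and reversal in random order, and ask which differed. Both candidates have equal h, so it drops out of their difference, although small effects remain in practice.

Fit each target direction with a Weibull function of log r, and solve Φ⁻¹(P_rising) + Φ⁻¹(P_falling) = 0.77. Children often plateau early, which motivates this low criterion and a broad lapse prior of 0 ± 30%. Sample up to 11 octaves/s, since implanted children's thresholds, though sparsely documented, average near 2.5.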